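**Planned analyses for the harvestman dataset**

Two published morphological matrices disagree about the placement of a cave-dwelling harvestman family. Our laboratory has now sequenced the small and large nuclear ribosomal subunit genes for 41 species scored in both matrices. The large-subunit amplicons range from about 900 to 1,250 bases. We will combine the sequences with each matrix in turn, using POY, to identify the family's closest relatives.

Both searches will share one frozen core alignment, built from ribosomal folding templates and loaded with the prealigned option, gaps included. Without it, each matrix could reshape the alignment in its own favor and appear to have molecular backing. Equal costs do not prevent this. POY will be allowed to realign only uncertain loops and stems, supplied as individual fragments, with non-homologous helices never pooled. Because those fragments remain open to morphological influence, we will compare their implied alignments between runs and check both trees against the sequences analyzed alone.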